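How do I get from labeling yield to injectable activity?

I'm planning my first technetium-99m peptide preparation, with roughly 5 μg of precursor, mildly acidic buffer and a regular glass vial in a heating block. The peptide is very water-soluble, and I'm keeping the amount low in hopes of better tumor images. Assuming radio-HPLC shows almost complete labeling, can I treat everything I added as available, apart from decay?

You could end up with under a fifth of the dose you expected. At that scale, regular glass can hang on to over 80% of the activity, even with a water-loving peptide. HPLC will still look fine, since it only sees what you sampled. My bet is that the wall has only so many sticky spots, enough to grab most of a tiny batch.

Run 5 and 15 μg in regular and silanized vials, two of each combination, using your real volume and heating. Draw off the liquid, then count it and the empty vial. Decay-correct the liquid's activity and divide by what you added. That's your recovery. If it's bad, my first try would be silanized glass plus a bit more cold peptide.

Don't assume less peptide means better pictures, either. For a technetium PD-L1 macrocycle in mice, tumor uptake tops out around 100–300 GBq/μmol. Stripping out the carrier roughly halves it, as does a big excess, which competes for tumor binding.

Find your own range by biodistribution, and use the least peptide that gives good recovery inside it.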